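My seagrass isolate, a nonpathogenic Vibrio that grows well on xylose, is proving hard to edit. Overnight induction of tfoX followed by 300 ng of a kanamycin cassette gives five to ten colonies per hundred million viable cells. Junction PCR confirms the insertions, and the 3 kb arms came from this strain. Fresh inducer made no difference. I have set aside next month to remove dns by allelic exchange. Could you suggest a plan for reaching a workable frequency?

Spend the start of that month testing tfoX and qstR together. Your confirmed insertions show that the machinery can work, but several uptake and integration genes need QstR in addition to TfoX. Some isolates make too little, often because of their quorum-sensing circuitry. Protecting the donor would not correct that.

Insert qstR directly downstream of tfoX so that one promoter induces both. Transform replicate cultures carrying this plasmid, your present one or empty vector, keeping your donor at 300 ng. Treat a reliable strain the same way with its own matched donor. Compare the logarithms of resistant colonies per viable cell, and list any zero as below the reciprocal of the cells screened.

Adopt the new plasmid if the gain is large. Two orders of magnitude is possible, although the evidence is too slight to forecast it. Otherwise, test dense cultures with a LuxR-responsive reporter. Weak fluorescence justifies trying a luxO deletion and rechecking xylose growth. Return to dns if transformation stays poor while competence transcripts induce normally.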